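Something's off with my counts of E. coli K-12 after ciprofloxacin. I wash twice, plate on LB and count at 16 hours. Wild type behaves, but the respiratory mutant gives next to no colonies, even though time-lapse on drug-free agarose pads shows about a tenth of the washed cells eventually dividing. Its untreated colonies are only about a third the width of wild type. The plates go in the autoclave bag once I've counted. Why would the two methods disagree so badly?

My best bet is that you're counting too early and throwing the survivors away. The mutant's untreated colonies are already only a third the width of wild type, and ciprofloxacin survivors often spend hours filamenting and repairing DNA before they resume division. Slow growth plus that lag could leave them invisible at 16 hours, while the microscope scores them at their first divisions.

Keep the plates next time, bagged or in a humid box at 37 °C, and count at 16, 24, 48 and 72 hours, continuing until the numbers stop rising. Mark colonies as they appear, and treat wild type and untreated controls the same way. Plate a range of dilutions so that early colonies don't crowd late ones. If any recent plates haven't been autoclaved and are still clean, put them back in the incubator. A look under a dissecting microscope for microcolonies is the quickest check.

If the counts stay low, the next possibility is that the cells divide on the pads but never form colonies. Damaged filaments can divide a few times and then stop or lyse. Follow them for longer and score only those that produce steadily expanding microcolonies, counted against all the cells present at the start. If few do, the plates are giving you the right answer.

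The third possibility is that the plates are a harsher place to recover, particularly if your pads use a different medium. Peroxide in LB agar can kill stressed cells. Split one washed sample between LB pads, fresh LB plates, and plates with about 0.1% sodium pyruvate or added catalase. Adding 0.2% glucose is also worth a try for a mutant that relies on fermentation. If the methods still disagree, a most probable number dilution series in broth gives you an independent count.

Until the counts plateau, don't call the mutant hypersensitive, since it may really survive better than wild type.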